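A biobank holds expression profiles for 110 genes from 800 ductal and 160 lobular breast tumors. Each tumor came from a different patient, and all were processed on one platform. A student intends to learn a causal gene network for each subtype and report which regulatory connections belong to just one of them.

The chance of detecting an edge rises with sample size, so a weak connection common to both subtypes may show up only in the ductal graph.

**1. Should the student cut the ductal set to 160 when seeking ductal-only edges?**

No. That suppresses false differences, but real ones fade too, and this loss usually dominates. She should repeatedly draw 800 ductal and 160 lobular tumors with replacement, fit each draw, and score edges by the fraction of ductal graphs containing them minus the lobular fraction.

**2. What changes when she seeks lobular-only edges?**

She keeps the lobular bootstrap fractions and subtracts fractions from repeated draws of 160 ductal tumors without replacement. The evidence for these edges lies in the lobular data, which stay intact, while the subtracted term tends to fall. AUROC typically holds steady or rises.

**3. Does a high score establish a difference?**

It does not, because scores are heuristic and weak shared edges can still look ductal-only. She should simulate known network pairs at her sample sizes to check both rankings and select cutoffs.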